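A method meant to reach an entire population usually misses some members, and those members carry on being what they were. Overlook them, and you misjudge what the population does.

Consider sorting young cortical neurons into two classes by injecting a tracer where one class sends its axons. A small injection misses the earliest-born cells. Put everything untraced into the second class, and you can get the birth order of the two backwards.

Or consider silencing a family of fungal genes with one construct. All may be suppressed in a flask, while some rebound inside the plant, possibly through regulation within the family. Infection proceeds normally, and you dismiss genes that you never switched off. The mechanisms differ, but both times coverage was taken for granted.

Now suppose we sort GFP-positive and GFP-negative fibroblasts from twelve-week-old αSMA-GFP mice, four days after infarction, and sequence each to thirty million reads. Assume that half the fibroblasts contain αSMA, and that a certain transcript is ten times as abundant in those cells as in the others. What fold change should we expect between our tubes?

One tube is defined purely by a label's absence, so it inherits everything the label misses. Dark myofibroblasts are our untraced neurons, and day 4, like the plant, is a condition where success elsewhere guarantees nothing. The green tube will be nearly 90% myofibroblasts, but the dark tube about 45%. If the green ones are typical, tenfold becomes less than twofold, and we might pass over the gene.

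The size of that gap is a fact about this reporter, which probably trails the protein. It detects only about one αSMA-positive cell in five on day 4, so early GFP-negative cells cannot serve as the αSMA-negative comparator. Move to day 10, when sensitivity and purity both exceed 90%, accepting the later biology. Or keep day 4, fix under RNA-preserving conditions, and sort on αSMA itself, testing RNA quality first.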